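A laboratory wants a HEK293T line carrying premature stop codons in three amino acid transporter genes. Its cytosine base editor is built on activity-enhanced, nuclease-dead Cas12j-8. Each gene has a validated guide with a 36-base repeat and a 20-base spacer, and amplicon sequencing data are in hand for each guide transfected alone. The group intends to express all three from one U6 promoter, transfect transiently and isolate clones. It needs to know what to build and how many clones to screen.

The number of clones depends on how well the final construct edits, so settle the construct first. Begin with repeats and spacers alone.

Purified Cas12j processes guide arrays with its RuvC site, which this editor has lost, so inserting tRNAs or ribozymes seems necessary. In HEK293T cells, however, the engineered editor works about as well from a plain three-spacer array as from single guides, and editing persists without a 3′ HDV ribozyme.

1. Keep the enhanced protein. Wild-type Cas12j-8 editors are weak even with one guide.

2. Follow U6 with repeat, spacer 1, repeat, spacer 2, repeat, spacer 3 and the terminator, reusing the validated parts.

3. Allow 3 × (36 + 20) bases, plus about seven for initiation and termination. That makes 175 before cloning ends. Two tRNAs would add about 140.

4. Transfect replicates of the array, each single guide and a mixture of the three guide plasmids, holding editor and total guide DNA constant. At each site, divide array editing by control editing at the same base.

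5. Accept the array if it matches the mixture within replicate variation. If both trail the singles, suspect guide dose or competition for the editor. If only the array trails, try another spacer order, a terminal repeat or a 3′ ribozyme, and then internal processing elements. These remedies are unproven.

6. Genotype a pilot set of clones to estimate p, the fraction with every allele edited. Bulk percentages cannot supply this, because edits tend to coincide in well-transfected cells. For a 95% chance of at least one success, screen ln(0.05)/ln(1 − p) clones. If the pilot contains none, enlarge it or enrich for transfected cells.

The evidence for plain arrays is narrow, and how their guides become functional is unknown. Repeat step 4 whenever the cell type, delivery, protein or number of spacers changes.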